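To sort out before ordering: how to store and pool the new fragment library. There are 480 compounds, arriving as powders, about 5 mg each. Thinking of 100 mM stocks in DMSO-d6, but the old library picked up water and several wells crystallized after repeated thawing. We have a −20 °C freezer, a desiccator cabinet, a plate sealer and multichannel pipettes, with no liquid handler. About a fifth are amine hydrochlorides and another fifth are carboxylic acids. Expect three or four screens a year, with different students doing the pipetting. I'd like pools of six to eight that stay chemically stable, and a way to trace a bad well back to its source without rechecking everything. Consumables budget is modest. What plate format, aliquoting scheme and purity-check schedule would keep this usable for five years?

I'd keep individual master stocks and make single-use pool plates, so routine screens never thaw the masters. Your 100 mM plan is reasonable, giving about 200 µL from 5 mg at 250 Da. Use the salt's formula weight and fresh DMSO-d6 ampoules, and drop stubborn compounds to 50 or 25 mM. If practical, keep 1 mg dry as a reserve.

Store masters in six racks of 80 screw-cap polypropylene tubes in 96-well format, so retrieving one hit thaws only that compound. Foil-sealed polypropylene plates are cheaper, but split those into working and archive copies.

Make 60 pools of eight, giving 12.5 mM per compound. Keep acids and amine hydrochlorides in separate pools, filling up with neutrals, and keep electrophiles away from nucleophiles. Give each member at least one resolved NMR peak. Combining 30 µL of each stock provides twenty V-bottom plates at 10 µL per well, with some spare. Adding 8 µL to a 500 µL sample gives 200 µM each and 1.6% DMSO. Mixtures age less predictably, so I'd pool half that amount now and the rest around year two or three.

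Dispense quickly, heat-seal with foil, and freeze at −20 °C in bags with desiccant. Have students warm plates, still sealed, in the desiccator, then spin, inspect, mix and discard leftovers. Opening cold plates is an easy way to pick up water.

At the start, record a proton spectrum of every compound in screening buffer with DSS, then of every pool, checking the pH. Compare each screen's reference spectra with these, which gives you purity monitoring at no extra cost. Annually, run LC-MS on a rotating 10% of masters plus previous offenders, and recheck every hit individually.

Keep one spreadsheet linking compound, lot, master position, pool, diagnostic peak and plate batch. A changed peak then identifies the one master to check, and if that is clean, you only need to remake the pool.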